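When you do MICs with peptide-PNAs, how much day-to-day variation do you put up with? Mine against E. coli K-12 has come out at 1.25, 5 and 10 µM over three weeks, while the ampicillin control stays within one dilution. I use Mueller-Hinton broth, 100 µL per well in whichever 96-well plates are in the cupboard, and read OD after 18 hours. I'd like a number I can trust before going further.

I'd accept one twofold dilution either side of the usual value, so your eightfold range is too wide. The plates are the likeliest cause, because cationic peptide-PNAs stick to polystyrene, especially tissue-culture-treated surfaces, while ampicillin is unaffected. Settle on one polypropylene or low-binding plate, and dilute with low-binding tubes and tips.

Next comes the inoculum, to which these compounds are sensitive. Use cultures at the same growth stage, dilute to 5 × 10⁵ CFU/mL and confirm by plating. Keep to one broth lot too, since magnesium and calcium affect uptake and cation-adjusted Mueller-Hinton can give higher MICs.

If the values rose in the order you listed, suspect stock loss or aggregation as well. Warm it to about 55°C for five to ten minutes, check the concentration by A260 and freeze single-use aliquots.

To separate these quickly, test your different plates side by side with one inoculum and one dilution series, adding a fresh stock and a tenfold heavier inoculum on one plate. Fill the edge wells with water, and check by eye for clumps that distort OD.

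Then run duplicates on three separate days and report the median, range and plate type. Agreement within one dilution of the median is enough to proceed. If it still wanders, record growth curves, as late regrowth can swing an 18-hour reading.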